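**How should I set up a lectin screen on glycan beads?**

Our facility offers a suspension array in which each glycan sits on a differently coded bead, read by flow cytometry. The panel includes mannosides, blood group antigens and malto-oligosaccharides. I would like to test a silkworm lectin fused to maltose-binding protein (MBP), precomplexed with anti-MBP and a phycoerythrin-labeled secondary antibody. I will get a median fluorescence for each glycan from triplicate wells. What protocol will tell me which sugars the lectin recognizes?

**Best answer:** The usual approach is to add 10 mM maltose and attribute whatever still binds to the lectin, but maltose can leave the tag partly active. On epoxy slides probed with antibody precomplexes in PBS, MBP still gives signals on maltotriose and longer maltodextrins at that concentration, even though it is about 10,000 times the Kd. Maltotriose removes those signals. That is known for slides, and I would make the same switch on your beads as a simple precaution.

1. Prepare PBS at pH 7.4 with 0.1% BSA and 10 mM maltotriose. This is the change that matters most.
2. Combine the fusion and both antibodies in that buffer, and leave them on ice for 15 minutes.
3. Resuspend the beads in the same buffer so that mixing does not dilute the competitor. Add the precomplex and incubate as your facility recommends.
4. In parallel, run MBP alone at the fusion's molarity with the same antibodies. Use one set of wells with maltotriose and one with no competitor at any stage.
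5. Keep competitor in the washes for the fusion and blocked control. You could use 1 mM maltotriose, although no best recipe is established.
6. Read the controls. The maltodextrin beads should be bright with unblocked MBP and at background with blocked MBP. If some stay bright, drop those bead types or move to another tag.
7. Call a glycan a hit only if it is positive in all three fusion wells and negative with blocked MBP.

Free maltotriose could also inhibit a lectin that recognizes glucose or α-glucans. Since you want the full range of sugars yours binds, finish by testing those beads with an MBP-free version of the lectin and no competitor. Add them to the hit list if it binds, and leave them off if it does not.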